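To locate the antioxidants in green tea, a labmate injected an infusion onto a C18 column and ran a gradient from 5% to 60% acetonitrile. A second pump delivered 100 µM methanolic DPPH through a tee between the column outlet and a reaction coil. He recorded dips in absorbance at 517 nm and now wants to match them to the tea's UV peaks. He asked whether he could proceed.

He should go ahead and match the peaks, keeping the DPPH at 100 µM. Much higher concentrations are needed when DPPH is mixed with a sample beforehand and injected into a water-rich reversed-phase gradient. There the separation itself reduces the radical and can remove its peak altogether. In his arrangement, the reagent joins the flow after the outlet. It never passes through the column, so the millimolar threshold for injected mixtures does not apply. Raising the concentration that far would also give an unhelpfully high background absorbance.

The ordinary analysis is appropriate. He should subtract the transit time between the two detectors from the time of each dip, then align the dips with the UV trace. A solvent injection under the same gradient will show which features are merely baseline changes. Reproducible dips that are absent from this blank mark constituents that scavenge DPPH during their time in the coil. He can confirm their identities against standards and, if he wants quantities, calibrate the dip areas with Trolox.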